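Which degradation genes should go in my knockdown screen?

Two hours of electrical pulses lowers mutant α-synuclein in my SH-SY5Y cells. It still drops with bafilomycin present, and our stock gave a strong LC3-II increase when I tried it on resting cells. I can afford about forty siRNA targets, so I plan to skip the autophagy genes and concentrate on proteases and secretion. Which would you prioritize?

Keep the autophagy genes for now. Stimulation can erase most of the LC3-II buildup that bafilomycin causes, so resting cells cannot show that your block held. Evidence for this is limited, but checking is cheap. Run vehicle and bafilomycin, each with sham or pulses, leaving the drug in throughout. Lyse as the pulses end, before markers can rebuild, and blot LC3-II against a loading control. If bafilomycin's increase over vehicle is much smaller with pulses, the block is unverified and autophagy belongs in your screen. Deprioritize it only if the block holds.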